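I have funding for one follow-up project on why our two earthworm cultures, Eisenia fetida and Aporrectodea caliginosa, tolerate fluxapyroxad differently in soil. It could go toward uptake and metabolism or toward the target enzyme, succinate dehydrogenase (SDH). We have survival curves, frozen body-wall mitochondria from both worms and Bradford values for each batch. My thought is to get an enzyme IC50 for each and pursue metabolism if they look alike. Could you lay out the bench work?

Your decision rests on the ratio of two IC50s, so measure them through succinate:cytochrome c reductase with no quinone added. The standard dichlorophenolindophenol assay supplies decylubiquinone, which competes with fluxapyroxad. If the worms' enzymes handle that quinone differently, it could create a gap or conceal one.

1. Prepare 20 mM phosphate at pH 7.6 with 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone. Leave out antimycin, because the signal passes through complex III.

2. Dilute the thawed batches until their uninhibited SDH activities agree. Bradford values cannot ensure this, and unequal activity shifts IC50.

3. Incubate with succinate first and fluxapyroxad second. Cover nanomolar levels up to several hundred micromolar if it stays dissolved, with identical DMSO throughout.

4. Add 45 µM oxidized cytochrome c and record the rise at 550 nm. Deduct the rate that survives 20 mM malonate.

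5. Fit v/v0 = 1/(1 + ([I]/IC50)^h), taking v0 from the solvent control and letting the slope h vary.

6. Repeat in both worms with 20 mM glycerol-3-phosphate in place of succinate. This uses the same native quinone and complex III while skipping SDH. A much higher IC50, usually more than tenfold, identifies SDH as the target.

7. If that route is inhibited, assay glycerol-3-phosphate dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase. The latter contains added quinol, so it is only a guide. Where a control IC50 nears the succinate value, both complexes may contribute.

8. Add 80 µM decylubiquinone to partly inhibited and solvent reactions. Percent inhibition should drop, although how far is not well established for SDH.

Similar IC50s with clean controls favor the uptake and metabolism project. A clearly lower value in the more vulnerable worm favors studying SDH, though metabolism may still matter. If complex III proves the more sensitive target, assess SDH by a defined quinone titration instead.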